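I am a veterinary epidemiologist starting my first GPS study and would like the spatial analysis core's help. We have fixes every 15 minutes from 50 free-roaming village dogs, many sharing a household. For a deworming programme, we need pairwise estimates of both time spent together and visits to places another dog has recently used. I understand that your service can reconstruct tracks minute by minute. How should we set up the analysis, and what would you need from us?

We would build two networks, each from both your original fixes and reconstructed tracks. Minute-by-minute reconstruction can recover brief meetings and visits, though some will be false. It may also erase real contacts between housemates, because each dog is smoothed separately and small shifts matter when the contact distance is close to the GPS error.

For time together, we would calculate the proportion of near-simultaneous fixes within about 20 m, repeating at 10 and 30 m. We would collapse reconstructed contacts to 15-minute intervals and compare pair by pair, within and between households, reporting both rates wherever housemates lose contacts. We would separate time at home from time away, since GPS cannot resolve contact within a compound.

For shared places, we would count each dog's visits within about 20 m of another's earlier stops, keeping both directions separate. The delay should match the parasite: hookworm larvae take roughly a week to become infective, while Toxocara eggs take two to several weeks and persist for months. This network probably matters more for deworming, although for Echinococcus, access to offal is the priority.

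Please send the unfiltered fixes with time zone and quality fields, deployment dates, each dog's household, age and sex, and coordinates for homes, dumps and slaughter sites. We also need your target parasites, treatment dates and any faecal egg counts.

If the collars are still available, synchronise their schedules and leave several together for a day to measure error. Running a few housemates and neighbours at one-minute fixes for several days would show what the 15-minute schedule misses and whether reconstruction helps.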